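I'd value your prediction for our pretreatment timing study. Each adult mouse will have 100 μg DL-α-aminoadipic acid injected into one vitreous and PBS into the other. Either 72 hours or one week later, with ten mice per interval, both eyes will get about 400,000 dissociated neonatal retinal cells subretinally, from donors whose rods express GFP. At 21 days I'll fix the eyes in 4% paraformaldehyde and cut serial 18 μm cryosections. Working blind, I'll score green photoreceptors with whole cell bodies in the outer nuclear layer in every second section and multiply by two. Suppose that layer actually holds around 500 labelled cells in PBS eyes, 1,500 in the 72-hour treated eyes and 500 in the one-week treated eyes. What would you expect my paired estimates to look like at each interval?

Your estimates depend mainly on cell size relative to section thickness. Because aminoadipic acid disturbs Müller glia, one could imagine swollen photoreceptors being counted twice in treated eyes. However, a rod cell body is only about 4 to 5 μm across. To appear in two scored sections, it would have to span the entire 18 μm section between them, swelling roughly fourfold in diameter and staying that way more than three weeks after dosing. That is implausible, and your whole-body rule would reject the fragments anyway.

The same rule can cause a modest undercount. Roughly a quarter of bodies this size will be cut by a section boundary, so strict exclusion would recover about 75% of the true number. In practice, slightly trimmed cells often look whole, which reduces the loss. Doubling correctly compensates for the skipped sections, and the remaining shortfall should be proportionally the same in both eyes, leaving the paired ratio intact.

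There is also a limit on what green means. Donor rods can pass GFP to host photoreceptors, and this can account for most labelled cells in an intact outer nuclear layer. It doesn't alter your count of labelled cells, but you would need an independent donor or host marker before calling them integrated.

I would expect about a threefold treated-to-PBS ratio at 72 hours, with roughly 1,100 to 1,500 cells against 375 to 500. At one week, both eyes should give roughly 375 to 500, with a ratio near one and paired differences scattered around zero. Individual pairs will vary considerably with the subretinal injection, but the group results should reflect the transient increase you describe.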